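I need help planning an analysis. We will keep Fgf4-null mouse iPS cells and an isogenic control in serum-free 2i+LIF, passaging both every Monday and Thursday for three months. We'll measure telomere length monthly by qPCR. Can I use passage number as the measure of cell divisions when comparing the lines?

Passage number counts divisions only if growth per passage is known. When a knockout shares its control's timetable, equal growth is easily assumed, and a gap that opens late goes unrecorded. Should your mutant fall behind, you would overestimate its divisions and underestimate its telomere change per division.

I suspect this because Fgf4-null mouse ES cells can become severely slow in long-term serum-free 2i+LIF, even with MEK inhibited. The mechanism is unknown, and iPS cells may differ. The ES cells are best maintained in 2i+LIF plus 10% fetal bovine serum, with serum removed at least a day before experiments.

Count at every split and use cumulative population doublings as your axis. Carry both lines with and without 10% serum from the start. If only the serum-free mutant falters, compare the two serum-maintained lines, giving the cells you sample at least one serum-free day before collection.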